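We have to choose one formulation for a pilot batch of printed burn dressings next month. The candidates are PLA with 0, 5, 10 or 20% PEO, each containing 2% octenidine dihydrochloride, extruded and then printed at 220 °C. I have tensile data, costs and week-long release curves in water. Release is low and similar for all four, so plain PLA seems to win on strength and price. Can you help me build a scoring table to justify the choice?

Remeasure release before scoring anything. At about 220 °C, octenidine can become sparingly soluble in water while remaining antimicrobial. Your candidates may tie simply because water cannot take up their drug. In a suitable medium, a PEO blend might release nearly everything while plain PLA keeps most of its load.

1. Reproduce the drug's thermal history on loose powder, using your extrusion conditions followed by about five minutes at 220 °C.
2. Dissolve 20 g Tween 20 in 980 g water. Measure the treated powder's solubility in it at 37 °C, since the whole test depends on this value.
3. Assay each formulation's drug content and weigh the specimens. Allow 20 mL apiece, or more if needed to reach 3 × drug load / heated-drug solubility.
4. Set up matching vessels of water and simulated wound fluid. Shake everything at 100 rpm and 37 °C.
5. Withdraw 1 mL at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, topping up with warm medium.
6. Read at 280 nm, with standards and drug-free prints in every medium. If you use HPLC, verify that heated and unheated drug give matching peaks.
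7. Compute the fraction released as (CₙV + vΣCᵢ)/M. Cₙ is the present concentration, V the vessel volume, v the aliquot volume, ΣCᵢ the sum of previous concentrations and M the measured content.
8. Extract the used specimens to account for the rest.

Give your table separate columns for releasable drug in Tween and release in wound fluid, because Tween probably overestimates what a burn receives. Mark a candidate as retaining its drug only if release stays low in Tween and extraction recovers the balance. Score antibacterial activity separately, since modest release can still be effective.

Support for this approach is narrow, and Tween may partly work by wetting the polymer. Comparing your powder's water solubility before and after heating will show whether processing changed it.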